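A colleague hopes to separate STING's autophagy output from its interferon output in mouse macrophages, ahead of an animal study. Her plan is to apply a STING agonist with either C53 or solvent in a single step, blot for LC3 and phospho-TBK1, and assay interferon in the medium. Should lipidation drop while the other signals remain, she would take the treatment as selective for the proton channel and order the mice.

The main change needed is to add C53 after STING has reached the Golgi. In human fibroblasts and U2OS cells, giving it with the agonist leaves STING in puncta and prevents that arrival. TBK1 can be phosphorylated anyway, so the blot looks selective. Since most LC3 puncta develop on post-Golgi vesicles, the transport defect alone could account for missing lipidation. The record is mixed across laboratories, and in mouse macrophages this is something to anticipate and check.

She should begin by confirming that C53 acts on mouse STING, since activity against the human protein does not guarantee it. One useful check is whether it suppresses agonist-induced vesicle deacidification. Lyso-pHluorin can follow this, although it measures vesicle pH and does not directly report the channel.

Next, she should fix agonist-treated cells at intervals from 0 to 120 minutes and stain STING with GM130 or Golgin97. TGN46 is a poor choice because, in U2OS cells, it leaves the Golgi as STING comes in. Parallel LC3 blots will help locate the gap between arrival and lipidation.

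C53 should go into that gap. The U2OS timings, 30 minutes after 1 µM cGAMP or 60 minutes after 1 µM diABZI, are starting points that may need shifting. Waiting two hours is unwise, as C53 does not undo lipidation at that stage. She should avoid pretreatment too, because the compound produces STING puncta on its own.

She can then compare agonist alone, C53 alone, joint addition and delayed addition at her intended dose. Each group needs the imaging series, two-hour LC3 and phospho-TBK1 blots, and sister wells for interferon. Joint addition remains acceptable if her images show that it leaves transport intact.

The mouse order should wait until C53 suppresses lipidation in cells where STING demonstrably reaches the Golgi and exits it.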